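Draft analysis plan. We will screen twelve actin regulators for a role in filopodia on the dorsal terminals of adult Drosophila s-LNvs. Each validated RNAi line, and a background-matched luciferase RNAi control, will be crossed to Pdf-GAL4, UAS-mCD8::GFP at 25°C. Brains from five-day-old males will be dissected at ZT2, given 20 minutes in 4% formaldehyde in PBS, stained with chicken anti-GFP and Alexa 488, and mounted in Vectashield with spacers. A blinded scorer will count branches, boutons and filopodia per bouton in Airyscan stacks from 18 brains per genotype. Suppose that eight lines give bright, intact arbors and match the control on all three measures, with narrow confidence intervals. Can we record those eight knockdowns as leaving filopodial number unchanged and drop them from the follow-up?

Let's ask what could make a real effect look like a match. Weak knockdown is always possible, but the lines are validated, and we are only making a claim about these knockdowns. Age, sex, background and time of day are matched, and scoring is blind. Optics are probably adequate too, since a filopodium a micrometre long extends well beyond Airyscan's typical lateral resolution of about 0.15 µm, even if its width is unresolved.

Fixation is harder to dismiss. Filopodia are thin actin protrusions that can retract in seconds to minutes, while formaldehyde typically needs minutes to penetrate and stabilise tissue. Those times overlap, so filopodia could collapse while the much thicker branches and boutons survive. Bright, intact arbors therefore tell us little about their preservation, and the luciferase control would suffer the same loss.

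How much loss would matter? Suppose, for illustration, that living controls have 0.5 filopodia per bouton and a knockdown halves that. If 80% survive, we compare 0.40 with 0.20 and see the effect. If 10% survive, we compare 0.05 with 0.025, and an apparently narrow interval of plus or minus 0.03 hides it. Expressing the interval relative to the control mean would expose that problem, but our calculation assumes that all filopodia survive equally. If fixation spares mainly a stable minority, we could get a precise match even in relative terms while missing a large change in the dynamic majority.

Nothing in the plan rules this out, because we have neither a live count nor a manipulation known to change the fixed count. Eighteen brains reduce sampling error but cannot recover lost structures.

So we should not yet record the eight as unchanged or drop them. I am confident that the inference is unsupported, although fixation loss itself remains only a risk. Before the screen, we should image mCD8::GFP in a handful of live control explants at ZT2, then fix, stain and recount the same terminals. If filopodia are plentiful and mostly survive, we can drop the eight on those results. If they do not survive, we should score the screen live.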